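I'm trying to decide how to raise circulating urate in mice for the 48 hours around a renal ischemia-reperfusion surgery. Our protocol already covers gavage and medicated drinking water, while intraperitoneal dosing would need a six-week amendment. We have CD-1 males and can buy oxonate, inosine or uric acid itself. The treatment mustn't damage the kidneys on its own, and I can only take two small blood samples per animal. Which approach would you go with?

I'd give potassium oxonate plus inosine by gavage, which avoids the amendment. Oxonate inhibits uricase while inosine supplies substrate. In CD-1 (ICR) mice, one to three days of oral oxonate alone can leave urate near baseline four hours after dosing, though results vary between labs, so check in your pilot. Oral uric acid alone does little in mice, and water intake is unreliable after surgery.

1. Start with 1.5 g/kg of each, freshly suspended in 0.5% carboxymethylcellulose at 10 mL/kg. Dose every 12 hours, with one dose about two hours before clamping. Give controls vehicle.
2. Pilot vehicle, oxonate alone and the combination in three or four unoperated mice each. Sample two to four hours after a dose and just before the next. Expect the combination to give only about 120 µM at four hours, the bottom of the human range. If the trough returns to baseline, try dosing every eight hours.
3. Check terminal creatinine, BUN, KIM-1 and histology before committing to this dose, since the combination, or even oxonate alone, can injure kidneys. Look for crystals in frozen or ethanol-fixed sections, because formalin dissolves them.
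4. In the main study, sample just before ischemia and at 24 hours, and include treated shams and an oxonate-only background control. Urate will climb further as filtration falls, so use the lowest effective dose.

If the combination causes injury, lower the doses. Oxonate alone is better only if your pilot shows it safely raises urate enough. It avoids inosine's own anti-inflammatory effects, which otherwise warrant an inosine-only surgical group.

Chill and separate blood promptly, because urate can rise artificially in mouse blood left standing.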